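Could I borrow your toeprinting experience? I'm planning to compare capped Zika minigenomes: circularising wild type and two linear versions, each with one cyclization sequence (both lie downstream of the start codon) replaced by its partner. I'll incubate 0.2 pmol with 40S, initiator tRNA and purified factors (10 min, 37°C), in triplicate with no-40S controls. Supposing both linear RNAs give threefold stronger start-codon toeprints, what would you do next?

The first thing I'd weigh is whether the replacement sequences improve initiation by themselves. Changing the 5′ cyclization sequence could alter local folding near the start codon. However, the 3′ replacement leaves the whole initiation region untouched and lies hundreds of nucleotides away, against a ribosomal footprint of roughly 30. Two unrelated sequence effects would each have to give the same threefold gain, so their shared loss of pairing is much more likely.

Next, reverse transcriptase must cross the 5′ cyclization sequence before reaching the toeprint at about +15 to +17, so the wild-type duplex could hide some complexes. To explain threefold, it would have to stop about two thirds of the enzymes. That is a lot for a helix of roughly a dozen base pairs facing a strand-displacing enzyme, and your no-40S lanes would reveal it as a strong wild-type stop with much less full-length product.

The amounts look reasonable too. Assuming 20 µl, your RNA is about 10 nM, against typical 40S and factor concentrations of roughly 100 nM or more, so these shouldn't run out. The tethered RNA ends see each other at very roughly micromolar concentration, favouring circles over dimers. Assembly takes minutes, so the linear RNAs might plateau by ten minutes, but that would tend to understate a rate difference.

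I'd read the result as circularisation inhibiting 48S formation at the start codon, and next make the double swap, exchanging both sequences in one RNA to restore pairing. Run it beside the other three with matched capping and refolding, confirm closure by native gel or structure probing, and quantify toeprints as a fraction of lane signal. I'd expect its toeprint to fall back towards wild type despite carrying both mutations, which would tie the effect firmly to pairing.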